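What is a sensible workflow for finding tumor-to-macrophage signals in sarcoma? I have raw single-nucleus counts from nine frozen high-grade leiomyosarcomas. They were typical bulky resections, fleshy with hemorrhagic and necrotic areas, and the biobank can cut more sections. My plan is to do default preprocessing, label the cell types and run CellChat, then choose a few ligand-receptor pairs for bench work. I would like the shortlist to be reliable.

Your shortlist depends on which cells survive preprocessing, and the riskiest default is the 5% mitochondrial filter. Regions that were dying before surgery can produce informative nuclei well above it, from both tumor and microenvironment. Removing them may cost most of a specimen, including the senders and receivers you care about. Admit them first, then decide from evidence.

1. Obtain a RIN for every block, ideally 7 or higher, and set aside neighboring sections.
2. Subtract ambient RNA and remove doublets, both of which can assign ligands to the wrong cells. Begin with minimums of 500 UMIs and 300 genes, adapting them by library.
3. Calculate mitochondrial percentage as 100 × mitochondrial UMIs / total UMIs. Reject only nuclei beyond about 50%, and make a per-specimen table of what 5%, 10% and 20% would exclude.
4. Apply SCTransform, regressing on that percentage, and cluster. Inspect the unintegrated result, since malignant cells and macrophages can both be patient-specific.
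5. Give any persistent mitochondrial cluster a separate name and subcluster it. Resolve its members using lineage markers, proliferation markers and inferred copy number. Search here first if a specimen seems short of tumor cells.
6. Establish where the damage occurred. Intact RNA and reasonable counts weigh against degradation. Better evidence is cleaved caspase-3 staining or a crisply delimited high-mitochondrial area on a spatial slide, because nuclear extraction plays no part in either.
7. Carry supported populations forward and eliminate low-complexity clusters with no recognizable lineage. Return to a strict threshold if high values simply track poor preparations.
8. Run CellChat twice, with and without the mitochondria-rich nuclei.

Treat 50% as a starting point borrowed from anaplastic thyroid cancer, where validation is still sparse. Your paired runs show how much the choice matters. Pairs found in both are the safer candidates. Those appearing only with the extra nuclei may belong to dying regions, so confirm their location in sections before committing bench time.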